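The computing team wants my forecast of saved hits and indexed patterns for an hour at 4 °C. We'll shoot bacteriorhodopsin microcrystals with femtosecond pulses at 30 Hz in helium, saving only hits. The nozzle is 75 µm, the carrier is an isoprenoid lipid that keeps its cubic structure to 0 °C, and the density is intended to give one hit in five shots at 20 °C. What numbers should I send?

Simple multiplication assumes that each shot inspects the same volume after conditions change. With a deformable, unenclosed target, I can't count on it. Greater depth would turn empty shots into occupied ones, and some singles into multiples.

Warm rates applied to 108,000 shots give about 22,000 hits and 19,000 indexed patterns. If the lipid column thickens, both are too low and we could run out of disk.

Thickening is just what cold cubic phase can do. It probably stiffens, and it comes out wider and clumps where the pulses would otherwise sever it. I'll forecast about twice the hits, 43,000, with only three-quarters indexing because of likely overlaps. That still gives more patterns, around 32,000. As the precedent is narrow, I'll mark both figures provisional, reserve space for 55,000 images, and recalculate from the first few minutes of cold, beam-on data.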